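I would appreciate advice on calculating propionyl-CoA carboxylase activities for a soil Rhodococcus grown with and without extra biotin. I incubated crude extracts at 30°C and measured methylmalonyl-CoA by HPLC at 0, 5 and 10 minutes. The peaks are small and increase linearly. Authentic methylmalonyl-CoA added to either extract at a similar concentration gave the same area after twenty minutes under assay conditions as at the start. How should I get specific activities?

Use your HPLC slopes. Peak areas understate activity when extract hydrolyzes the product during incubation, especially at high temperature, and then one looks for labeled free methylmalonate. Your added thioester lasted twice the length of the assay, so that loss is not occurring here.

Convert areas to nanomoles per reaction with a methylmalonyl-CoA standard curve and fit amount against time. Subtract the slope of a blank lacking ATP, then divide by the milligrams of protein in the reaction. Report nmol per minute per mg, and compare the two conditions across independent cultures.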